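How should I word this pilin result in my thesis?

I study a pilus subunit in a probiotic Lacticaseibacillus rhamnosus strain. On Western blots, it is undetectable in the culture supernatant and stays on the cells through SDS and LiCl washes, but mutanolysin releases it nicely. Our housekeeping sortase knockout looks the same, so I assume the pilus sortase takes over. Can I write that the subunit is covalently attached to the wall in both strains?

So far you can write only "tightly associated with the wall." Takeover is possible, but a pilin can behave this way with no sortase present, because wall digestion also frees entangled or strongly bound proteins. Nobody knows how common that is, so check yours by deleting all the sortases or mutating its sorting motif.

Run that mutant alongside the wild type. Collect the supernatants, then split the cells among buffer, 1 M LiCl (one hour, 42 °C), 0.5% SDS (90 minutes, 25 °C), and mutanolysin with 0.5 M sucrose and protease inhibitors. Load matching cell equivalents (optical density × culture volume). Make sure that a pilin deletion is blank and that your washes remove a known non-covalently attached protein.

Extra signal in the new mutant's supernatant or washes supports anchoring that depends on sortase or the motif, even with plenty left in the digest. An unchanged pattern leaves the question open. You would then need SDS-boiled purified walls or, to show the bond directly, mass spectrometry of the wall-linked peptide.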